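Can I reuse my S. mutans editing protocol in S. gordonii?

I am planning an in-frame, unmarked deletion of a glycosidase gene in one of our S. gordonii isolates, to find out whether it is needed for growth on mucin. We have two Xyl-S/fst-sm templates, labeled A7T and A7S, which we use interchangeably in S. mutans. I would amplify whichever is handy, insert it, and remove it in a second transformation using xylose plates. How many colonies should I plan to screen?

Measure how well xylose suppresses your cassette-bearing strain before you do the second transformation. That largely decides whether screening takes a handful of colonies or is hopeless.

Your templates stop being interchangeable once they leave S. mutans. At spxB in S. gordonii DL1, A7T brings colony counts down about a thousandfold and A7S does essentially nothing. The repressor substitution might explain this, but nobody has shown that it alters repression, and another mutation could be involved. A7T can also fail outright, as it does at galK in S. sanguinis SK36, so your new isolate and gene need their own test.

1. Amplify the A7T template (IFDC4) and insert it at the glycosidase gene. Keep several independent transformants.
2. Sequence the full cassette in those clones. This confirms the allele and catches changes picked up during PCR or in the host.
3. Grow them without xylose, along with the cassette-free isolate and an S. mutans strain that you know selects well.
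4. Plate tenfold dilutions of every culture on agar with and without 1% (wt/vol) xylose. The parent shows whether xylose itself affects growth, and the S. mutans strain shows that the plates work.
5. Divide CFU/mL without xylose by CFU/mL with it. You want normal growth on the plain plates and a ratio of around 1,000 or higher.
6. If no clone qualifies, build the cassette again independently. If that fails too, move to another variant or selection method. A poor ratio tells you selection has failed, without telling you why.

Once a clone passes, freeze it, transform it with your deletion fragment, and plate on 1% xylose. Start by screening a dozen or two colonies by PCR, and sequence a positive one. Use that same frozen clone for any later edits at this gene.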